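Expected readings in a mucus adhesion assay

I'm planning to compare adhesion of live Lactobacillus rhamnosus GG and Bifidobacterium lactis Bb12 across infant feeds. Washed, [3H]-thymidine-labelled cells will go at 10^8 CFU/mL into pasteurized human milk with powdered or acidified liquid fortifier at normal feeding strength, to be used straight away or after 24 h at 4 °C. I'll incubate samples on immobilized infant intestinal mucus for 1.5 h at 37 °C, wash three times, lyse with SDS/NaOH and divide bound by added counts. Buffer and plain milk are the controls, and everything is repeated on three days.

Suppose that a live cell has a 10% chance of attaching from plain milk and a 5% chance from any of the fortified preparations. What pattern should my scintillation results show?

You should recover about 10% of the added counts from plain milk and about 5% from every fortified preparation, for both strains. Powdered and acidified liquid fortifier should look alike, as should fresh and stored samples. For example, if you add 20,000 dpm per well, expect roughly 2,000 dpm bound from plain milk and 1,000 dpm from fortified milk after background subtraction. Your assumptions don't fix the buffer value, which could be higher or lower than that for milk.

The reason is that the thymidine is incorporated into DNA, and washing has removed the free label. The fraction of counts retained on the mucus therefore tracks the fraction of cells attached. Any division during the 1.5 h incubation shares the existing label between daughter cells without adding counts, and there will be essentially no growth at 4 °C.

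The acidified fortifier deserves a moment's thought, because scintillation counting cannot distinguish live cells from dead ones, and your probabilities apply to live cells. To change the pattern, it would have to kill a substantial share of the bacteria, and those cells would then have to lyse or stick differently. At feeding strength, however, the milk is only mildly acidic, roughly pH 4.5 to 5.5. Both LGG and Bb12 are acid tolerant and survive for weeks in refrigerated yoghurt, which is at least as acidic. A day in the cold followed by a short incubation should leave the labelled population largely alive and intact.

The three days will show some scatter from labelling, mucus coating and washing, but dividing by each sample's added counts removes differences in labelling efficiency. With each strain normalized to its own plain milk control, all four fortified conditions should cluster around 0.5, reflecting a real halving of adhesion.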